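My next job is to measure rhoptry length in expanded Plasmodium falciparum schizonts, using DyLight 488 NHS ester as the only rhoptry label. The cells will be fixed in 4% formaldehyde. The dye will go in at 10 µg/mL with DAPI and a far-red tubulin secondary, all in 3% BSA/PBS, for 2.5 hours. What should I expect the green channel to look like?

Bleed-through from tubulin is the obvious worry, but a far-red secondary is well separated from my green channel.

What gives me pause is that a stain with no single target is being added to a solution made up for something else. The pattern from such a stain can belong partly to its diluent. Changing the liquid may alter which structures stand out, so I can't assume that I'll get the familiar picture, only dimmer.

Here the borrowed solution is the antibody buffer. From amine chemistry I would guess that its BSA simply uses up some dye. What actually happens in these gels, by an unknown mechanism, is that the dye outlines the red cell membrane, parasite plasma membrane and nuclear envelope. I should therefore expect a picture of boundaries. Rhoptries won't be emphasised as I need, and I could mistake poorly defined ones for short or abnormal ones.

The protein-density pattern comes from dye in plain PBS. I'll finish the antibody steps, wash, and give the dye its own 2.5-hour incubation at 10 µg/mL in PBS alone. The earlier BSA block can stay, since what counts is the dye solution itself. If I also want nuclei, I'll stain a separate piece with dye in 3% BSA and subtract its outlines from DAPI to part the neighbours. Each image will carry a note of its diluent, and rhoptry lengths will come only from the PBS piece.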